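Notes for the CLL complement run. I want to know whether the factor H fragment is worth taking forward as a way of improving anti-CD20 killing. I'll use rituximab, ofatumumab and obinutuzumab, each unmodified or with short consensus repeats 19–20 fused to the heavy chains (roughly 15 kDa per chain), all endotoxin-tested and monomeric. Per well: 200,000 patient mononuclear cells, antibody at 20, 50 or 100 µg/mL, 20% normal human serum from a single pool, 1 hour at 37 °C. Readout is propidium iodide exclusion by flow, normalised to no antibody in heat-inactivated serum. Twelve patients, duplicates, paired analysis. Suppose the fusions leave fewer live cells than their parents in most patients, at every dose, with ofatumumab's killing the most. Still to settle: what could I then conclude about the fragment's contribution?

Each fusion is compared with its own parent on the same patient's cells in the same serum, so CD20 density, membrane complement regulators and serum activity are shared within each pair. Endotoxin and aggregates are already accounted for.

Could the extra bulk alone increase lysis? Two fragments add about 30 kDa to a 150 kDa antibody. Complement killing depends on antibodies clustering on the cell and engaging C1q, and mass alone does not promote that. An inert appendage would more likely be neutral or get in the way. Equal mass doses also supply roughly 17% fewer fusion molecules, which works slightly against the fusions. A consistent gain across three antibodies and three doses is therefore poorly explained by size.

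The fragment, by contrast, has a clear route to this result. Repeats 19–20 bind deposited C3b and surface sialic acid but lack the regulatory activity of repeats 1–4, so they can compete with serum factor H and weaken the cell's protection. That mechanism fits, although viability alone does not demonstrate it. Ofatumumab's fusion killing most is expected from its strong parent, and the fragment's contribution is the difference within each pair.

If the paired analysis supports those differences, I can conclude that attaching the fragment improves killing of CLL cells by these anti-CD20 antibodies in human serum in vitro. It is worth taking forward, with the ofatumumab fusion as the lead.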